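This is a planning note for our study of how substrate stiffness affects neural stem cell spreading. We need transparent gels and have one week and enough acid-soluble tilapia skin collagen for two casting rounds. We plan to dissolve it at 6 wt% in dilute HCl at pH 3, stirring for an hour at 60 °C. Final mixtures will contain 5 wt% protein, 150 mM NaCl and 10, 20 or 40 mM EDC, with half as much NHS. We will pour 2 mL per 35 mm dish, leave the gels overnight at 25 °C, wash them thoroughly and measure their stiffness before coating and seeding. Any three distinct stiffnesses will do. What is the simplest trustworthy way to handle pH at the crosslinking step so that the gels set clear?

My first worry is that raising the pH of concentrated collagen makes cloudy fibrils, which would argue for keeping it acidic. But will this still be native collagen? Tilapia collagen unfolds in acid at roughly 30 to 35 °C, so an hour at 60 °C should turn it into gelatin. Some short helices might recover on cooling, but I would not expect ordered fibrils at 25 °C.

Could I leave it at pH 3 anyway? There the amines are almost entirely protonated and EDC hydrolyzes quickly, so I would risk weak or unset gels. Around pH 5.5, coupling works much better. Gelatin can haze near its isoelectric point, but 150 mM salt should screen much of that attraction.

Would adding buffer be enough to get there? Assuming about 1 mmol of carboxyl groups per gram, 50 g/L × 1 mmol/g gives 50 mM, mostly protonated at pH 3. MES at 50 mM and pH 5.5 is only about one-fifth base, supplying 50 × 0.2 = 10 mM. That falls short even with a third as many carboxyls, so I need to titrate. Afterward, MES can help limit drift.

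I also wonder whether the three doses will saturate. Assuming 0.3 mmol of amines per gram, I have 50 × 0.3 = 15 mM, against 10 to 40 mM EDC. At 25% coupling efficiency, the top dose uses 40 × 0.25 = 10 mM, but at 75% the middle dose already uses 20 × 0.75 = 15 mM. That leaves the question to the planned stiffness measurements.

I would add MES for a final 50 mM and titrate the whole stock to pH 5.5 with NaOH while it is lukewarm and well stirred. Then I would cool it to 25 °C, divide it, add NHS and fresh EDC, and pour each portion immediately, with no further pH adjustment.

I am fairly confident this will give clear gels, and less sure that the upper two will differ in stiffness. I would keep the second casting round for lowering the EDC doses if they overlap.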